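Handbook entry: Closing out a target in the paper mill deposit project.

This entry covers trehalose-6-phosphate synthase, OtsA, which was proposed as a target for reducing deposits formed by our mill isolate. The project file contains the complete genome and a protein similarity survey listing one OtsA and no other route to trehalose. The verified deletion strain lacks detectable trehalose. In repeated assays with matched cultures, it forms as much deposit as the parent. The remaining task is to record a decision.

1. Check the survey for additional producers. Where they exist, a copy that makes little product can control the phenotype, leaving a knockout of the main producer misleading. Evidence for this varies among labs, so look at each strain's own genome.

2. Note that this isolate has only one. Its deletion covers the whole family, so no further mutants are needed.

3. Close OtsA as a target for deposit control under the tested conditions. Removing the sole enzyme left deposits unchanged, so selectively inhibiting it is unlikely to help.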